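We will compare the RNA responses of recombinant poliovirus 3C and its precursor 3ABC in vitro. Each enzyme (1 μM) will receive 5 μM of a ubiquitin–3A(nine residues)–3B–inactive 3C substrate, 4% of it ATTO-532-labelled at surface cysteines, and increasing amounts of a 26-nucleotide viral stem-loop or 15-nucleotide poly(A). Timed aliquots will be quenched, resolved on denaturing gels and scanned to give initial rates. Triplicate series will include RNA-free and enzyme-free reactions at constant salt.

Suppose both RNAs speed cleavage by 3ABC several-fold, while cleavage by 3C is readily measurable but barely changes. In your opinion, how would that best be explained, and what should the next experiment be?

The first thing I'd consider is whether RNA acts on your engineered substrate. Its 3B and inactive 3C can bind RNA, and ubiquitin or the dye could alter that binding or the exposure of the cleavage site. However, both enzymes receive the same substrate. If RNA simply made it easier to cut, or changed its fluorescence, 3C should show the effect too, and its rate is measurable enough to reveal it. A tag artefact would have to be both RNA-dependent and specific to 3ABC. That is unlikely, and denaturing gels remove most environmental effects on the dye. Checking that total protein staining gives the same fraction cleaved would cover preferential cutting of the labelled 4%.

I'd also consider 3ABC processing itself during the assay. But conversion to 3C would produce the enzyme that barely responds, so it would tend to weaken the contrast. It could mimic activation only if free 3C were several-fold faster than unstimulated 3ABC and RNA promoted its release. Your RNA-free rates and a stained gel will readily check that.

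The best explanation is that the 3AB portion makes the protease responsive to RNA. Since 3AB binds RNA, it probably helps RNA bring enzyme and substrate together, or stabilises a more productive arrangement of the precursor. Stimulation by short poly(A) as well as the stem-loop suggests that no particular viral sequence or structure is required, although their potencies may differ.

Next, I'd repeat the RNA titration with both enzymes on a short cleavage-site peptide that doesn't bind RNA, alongside your protein substrate. Stimulation of 3ABC on both would support activation of the enzyme itself. Stimulation only on the protein, which I think more likely, would point to improved substrate recruitment or positioning. A lower apparent Km, and a decline in rate at excess RNA as the partners separate onto different strands, would further support bridging.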